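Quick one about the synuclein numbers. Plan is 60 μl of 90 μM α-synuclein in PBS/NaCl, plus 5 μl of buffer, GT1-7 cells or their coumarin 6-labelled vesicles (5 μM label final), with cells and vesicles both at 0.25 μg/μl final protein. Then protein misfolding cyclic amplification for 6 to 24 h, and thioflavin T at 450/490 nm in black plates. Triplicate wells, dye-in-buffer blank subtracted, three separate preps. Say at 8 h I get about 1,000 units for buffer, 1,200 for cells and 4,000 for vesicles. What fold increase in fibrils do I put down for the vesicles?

The arithmetic gives fourfold over buffer, but I need to check what is fluorescing. Coumarin 6 absorbs strongly near 450 to 460 nm and emits around 500 nm, so it sits almost directly in the thioflavin T channel. It is bright in membranes without any fibrils present, and 5 μM is plenty to supply some or all of the extra 3,000 units.

A thioflavin T-in-buffer blank won't remove that signal, and three preparations would simply reproduce it. The cell reading doesn't help unless the cells carry the same amount of label in a comparable environment. Even subtracting time zero is imperfect, because sonication and aggregation can redistribute coumarin 6 and change its brightness.

So I wouldn't put down any fold increase in fibrils. I can report fourfold higher fluorescence, confounded by the label, and the vesicles may or may not promote aggregation. I'd repeat with unlabelled vesicles, including vesicle-only and cell-only blanks taken through the same amplification, and confirm by measuring pelleted synuclein. Reading labelled reactions without thioflavin T would show roughly how much of the present signal comes from coumarin 6.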